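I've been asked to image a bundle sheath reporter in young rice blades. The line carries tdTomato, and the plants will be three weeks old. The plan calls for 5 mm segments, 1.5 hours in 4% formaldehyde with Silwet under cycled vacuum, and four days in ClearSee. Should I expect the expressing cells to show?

A brief fixation followed by a long extraction makes me pause, because purifying a sample can undo weak attachments within it. Proteins paired by charge can separate on a salty sizing column and seem never to have bound. In rice, this very schedule can leave mClover3 cells dark, since that protein needs scraping and three hours, and mNeonGreen fades even after overnight fixation.

But the loss requires a reporter that the fixation leaves unprotected. Mine is tdTomato, for which 1.5 hours is sufficient in these blades. I therefore expect red cells around the veins. I'll fix as written, cycling the vacuum every 15 minutes, wash twice in PBS, clear for four days and image.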